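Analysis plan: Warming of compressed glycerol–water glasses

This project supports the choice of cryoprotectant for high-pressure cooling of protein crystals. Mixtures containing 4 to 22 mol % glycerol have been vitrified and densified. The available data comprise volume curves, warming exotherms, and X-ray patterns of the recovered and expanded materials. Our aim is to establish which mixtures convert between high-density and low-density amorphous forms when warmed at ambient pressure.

Two distinct amorphous states each have their own glass transition, whereas a glass that merely relaxes keeps essentially the same one. Both processes can release heat and shift the halo, so those observations will not determine classification.

Each mixture will be pressure-annealed alongside water and a concentrated glycerol reference. We will scan just beyond the first exotherm without crystallization, anneal to reveal weak transitions, cool, and rescan. The initial annealing choice is 30 minutes near 128 K, which may need adjusting for glycerol.

The primary outcome is whether the first scan contains a separate, lower glass transition. Its presence will support polyamorphism. Its absence, with one large reference-like transition in both scans, will indicate relaxation. A large rescan step alone will count as inconclusive.

Diffraction at roughly 2 K spacing must corroborate each assignment through halo coexistence or continuous drift, bearing in mind that broad overlapping halos can resemble drift.

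We tentatively expect a crossover around 10–15 mol %. Because evidence from different laboratories is inconsistent, we will check both the criteria and that range on our mixtures.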